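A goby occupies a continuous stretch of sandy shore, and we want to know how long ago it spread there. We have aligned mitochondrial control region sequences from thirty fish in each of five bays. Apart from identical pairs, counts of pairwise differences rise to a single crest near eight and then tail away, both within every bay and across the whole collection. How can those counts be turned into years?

Trace two sequences backward. Either they meet recently in their own bay and are usually identical, or their ancestors wander apart and meet around the start of the expansion, T generations ago.

In the latter case, each branch gathers about μLT mutations, for L bases mutating at rate μ per base per generation. The pair therefore differs by about τ = 2μLT. With g years per generation, the age is τ × g/(2μL).

Had there been successive expansions, pairs could meet at two depths and form two nonzero crests. A model with one T would tend to follow the larger, possibly passing its fit test, and we would need to simulate both histories. The gobies show just one crest, shared by every bay and the combined sample, so τ has only one feature to follow.

The ordinary calculation therefore applies. Fit Arlequin's spatial expansion model to each bay, confirm the fit, and put τ and its bootstrap limits into the formula. Quote the spread over bays and plausible values of μ.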